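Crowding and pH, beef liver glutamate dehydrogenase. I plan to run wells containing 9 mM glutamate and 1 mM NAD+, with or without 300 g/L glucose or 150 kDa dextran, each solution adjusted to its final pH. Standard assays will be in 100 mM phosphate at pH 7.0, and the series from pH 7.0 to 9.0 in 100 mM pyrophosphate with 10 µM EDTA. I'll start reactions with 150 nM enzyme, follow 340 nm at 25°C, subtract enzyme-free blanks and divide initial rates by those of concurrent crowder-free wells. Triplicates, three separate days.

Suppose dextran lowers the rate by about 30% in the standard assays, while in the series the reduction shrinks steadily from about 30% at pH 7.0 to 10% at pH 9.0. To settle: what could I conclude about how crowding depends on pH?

The first thing I'd examine is the buffer change, since phosphate and pyrophosphate can interact differently with glutamate dehydrogenase and might alter its response to dextran. To create your trend, that would have to shift the inhibition by about 20 percentage points. But you have both buffers at pH 7.0, and both give about 30%, so the swap, including the EDTA, makes little difference there. The decline also occurs entirely within pyrophosphate, with each point divided by its own matched control. Buffer identity therefore doesn't explain it.

Pyrophosphate does become more highly charged as pH rises, so ionic strength increases along the series. That could contribute, but it would have to remove two-thirds of dextran's effect specifically, since anything affecting both wells proportionally cancels. With the whole series already at high ionic strength, and the two buffers agreeing at pH 7.0 despite their different ionic strengths, I think that is unlikely.

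You could conclude that dextran's inhibition weakens as pH rises under these conditions, with relative activity climbing from about 0.70 at pH 7.0 to 0.90 at pH 9.0. That describes the rate at 9 mM glutamate and 1 mM NAD+, so it doesn't yet distinguish changes in turnover from changes in substrate binding or inhibition. Saturation curves at the two pH extremes would address that. Your glucose series will help with the cause: a much smaller or flatter effect would point to the polymer and excluded volume, while a matching trend would suggest a general effect of concentrated sugar.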